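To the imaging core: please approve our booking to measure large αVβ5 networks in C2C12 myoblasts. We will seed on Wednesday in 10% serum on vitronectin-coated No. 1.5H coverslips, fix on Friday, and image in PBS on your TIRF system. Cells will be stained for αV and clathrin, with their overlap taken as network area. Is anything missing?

Optical mismatch is our commonest concern, but that glass and buffer suit TIRF. We are less sure of a deadline that depends on a receptor meeting its usual ligand. Attachment can be quick while larger structures take far longer, leaving an early sample with little to measure.

On vitronectin, large networks appear at around ten days, so Friday's coverslips would mostly show focal adhesions. Taking the overlap would also shrink any network to its scattered clathrin patches, making your areas doubly low.

You can keep the dates by switching to fibrillar collagen I, which works within one to three days in serum-grown C2C12, though the reason is unresolved. Mix collagen, 10× DMEM and 10× reconstitution buffer 8:1:1 on ice, spread very thinly, polymerize for 30 minutes at 37 °C, and keep it wet. Add a stonin1 stain, outline networks from that and αV, and only then measure the clathrin-positive fraction inside them.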